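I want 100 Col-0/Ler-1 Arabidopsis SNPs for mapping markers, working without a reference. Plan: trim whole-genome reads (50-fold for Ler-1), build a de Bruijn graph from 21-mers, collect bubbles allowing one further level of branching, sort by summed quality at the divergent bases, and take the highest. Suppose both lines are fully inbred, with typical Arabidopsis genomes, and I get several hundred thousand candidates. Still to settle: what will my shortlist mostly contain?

Summed quality responds mainly to the number of reads crossing the divergent base, because trimmed reads have fairly similar quality scores. A single-copy Ler-1 allele gets at most about 50 reads, giving a score of roughly 1,500 at Q30. A sequence present in twenty copies can score twenty times that. Sequencing errors in unique sequence have little support and will rank low.

A bubble, however, only requires two similar sequences with shared flanks. Copies of transposons, centromeric satellites, ribosomal DNA and duplicated genes provide these within one genome, and inbreeding does not remove differences between copies. Short 21-mers merge such copies readily, and allowing extra branching admits more of them. If Col-0 were compared with itself, with no true SNPs at all, these bubbles would still appear and still score highly.

The most tangled repeats will fail the branching limit, but only 100 survivors among several hundred thousand candidates, roughly 0.03%, are needed to fill the shortlist. Arabidopsis should supply far more than that, even if most candidates overall are real.

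The shortlist will therefore mostly contain differences between repeat copies, usually present in both lines and useless as mapping markers. Instead, count reads separately by line and require each branch to be well supported in one and essentially absent from the other. Keep unbranched bubbles near the single-copy peak of each line's 21-mer histogram, reject high-count flanks, and then rank by mean quality. Check a handful by PCR on both parents before ordering the full set.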